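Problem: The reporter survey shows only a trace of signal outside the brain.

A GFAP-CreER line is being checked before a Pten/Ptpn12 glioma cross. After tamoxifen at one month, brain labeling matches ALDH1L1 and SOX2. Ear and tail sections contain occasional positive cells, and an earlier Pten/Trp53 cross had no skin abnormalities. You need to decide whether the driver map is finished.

The usual response is to accept a map based on expected lineage markers, but these cannot identify endothelium. Rare recombined skin endothelial cells can stay silent under Pten/Trp53 deletion and still cause angiosarcoma when Ptpn12 is lost with either gene.

Co-stain head, extremity and perianal skin for CD31. Pick out vessels before viewing the reporter, confirm overlap by confocal imaging, and record the labeled endothelial fraction. Excluding 0.1% requires about 3,000 cells per site, all negative, across several mice. Lines may differ, and only one is known to do this, so test yours directly.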